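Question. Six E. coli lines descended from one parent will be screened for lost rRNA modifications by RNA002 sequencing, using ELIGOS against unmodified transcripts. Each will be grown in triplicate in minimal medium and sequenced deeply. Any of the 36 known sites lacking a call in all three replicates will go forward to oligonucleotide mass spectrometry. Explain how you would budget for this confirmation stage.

Model answer. The workload depends on a rule that treats repeated non-detection as evidence of absence. Replication reduces chance failures, but a target that an assay consistently misses will be missed every time.

Wild type yields only about 31 calls, so the rule could send some five sites per line, or thirty assays, for confirmation without any real change. Saving money by dropping the affected chemical classes could also drop true losses.

The budget should follow detectability at individual sites. The three m5C sites, m4Cm1402 and 23S m6A1618 are normally uncalled, yet the chemically identical m6A2030 is normally called. The reason is unknown and laboratories' findings are mixed, so first pay for an identically processed parent to check this.

Label positions uncalled in the parent as undetermined, funding them separately if they matter. Reserve confirmation for well-covered sites that the parent shows and a descendant lacks, with error rates shifted towards the unmodified control. A missing A2030 call meeting those conditions suggests reduced RlmJ methylation, and earns both mass spectrometry and a look at rlmJ and its promoter.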